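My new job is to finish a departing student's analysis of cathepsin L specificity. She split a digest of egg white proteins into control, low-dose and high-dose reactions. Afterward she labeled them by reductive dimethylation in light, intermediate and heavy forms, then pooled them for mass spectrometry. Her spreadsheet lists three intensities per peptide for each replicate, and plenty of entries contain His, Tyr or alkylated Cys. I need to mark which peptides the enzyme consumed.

Do any rows need removing because of their residues? With TMAB-NHS tags they would, since impurities in those reagents can iodinate His and Tyr or cyanylate free Cys unevenly across channels. But she used dimethylation, which involves no TMAB-NHS, so I have no reason to import that exclusion.

I'll keep all the well-identified peptides and compute 1 − treated intensity / control intensity as usual. Where depletion follows dose across replicates, I'll mark high-dose losses of at least 60% as good substrates and 20–60% as weak ones.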